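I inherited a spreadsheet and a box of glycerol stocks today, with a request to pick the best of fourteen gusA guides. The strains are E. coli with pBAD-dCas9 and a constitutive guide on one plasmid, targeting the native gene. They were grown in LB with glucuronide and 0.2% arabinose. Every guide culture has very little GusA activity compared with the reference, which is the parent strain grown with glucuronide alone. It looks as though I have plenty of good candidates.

Uniformly low readings like these can arise when the inducer itself turns down the target. GusA serves carbon utilization, and 0.2% arabinose suppresses it, probably by catabolite repression. Even a useless guide would look good against that reference. Adding arabinose to the reference would make the comparison fair but leave everything crowded near the floor.

I therefore need fresh measurements with no arabinose anywhere. Leak from pBAD can provide enough dCas9 to cut activity around 100-fold, though I must confirm that for this plasmid.

I'll revive a few promising strains and prepare a no-guide control. After a 1:50 dilution, they get three hours at 37°C in selective LB with 1 mM p-nitrophenyl glucuronide (pNPG), alongside a second control tube lacking pNPG. Then I'll wash, read OD600, permeabilize with SDS and chloroform, and follow fresh pNPG hydrolysis at 405 nm. Knockdown is the induced control's slope per OD divided by the guide's.

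If the control tubes differ about 100-fold and good guides approach the lower one, I'll remeasure all fourteen that way.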